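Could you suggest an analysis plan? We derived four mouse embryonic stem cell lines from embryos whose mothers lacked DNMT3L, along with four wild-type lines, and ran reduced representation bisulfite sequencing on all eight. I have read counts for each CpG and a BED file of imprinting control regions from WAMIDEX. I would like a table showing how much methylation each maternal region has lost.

Check the BED boundaries first. They can split or truncate the real region, so strict overlap may discard nearly all of a well-sequenced locus's signal. Plot every covered CpG, including gaps between intervals and 1–2 kb flanks. Where adjoining CpGs are consistently near 50% in wild type and severely hypomethylated in mutants, merge or extend the intervals, stopping where that pattern or coverage ends. Using identical boundaries throughout, average all CpGs adequately covered in every line. Tabulate original and revised scores, and confirm important revisions independently, since choosing edges from these samples can inflate loss.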